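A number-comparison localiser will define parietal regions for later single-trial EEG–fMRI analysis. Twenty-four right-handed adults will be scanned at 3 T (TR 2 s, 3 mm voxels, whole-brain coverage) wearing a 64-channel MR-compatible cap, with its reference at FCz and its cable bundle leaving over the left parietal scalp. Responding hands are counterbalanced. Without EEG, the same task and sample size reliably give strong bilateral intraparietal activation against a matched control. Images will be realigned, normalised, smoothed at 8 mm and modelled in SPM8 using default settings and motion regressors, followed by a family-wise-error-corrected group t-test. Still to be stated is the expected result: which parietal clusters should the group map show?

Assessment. The task gives bilateral intraparietal activation at this sample size, so the expectation changes only if the EEG equipment alters the physiology, the images or the voxels tested. Physiology is unlikely to shift, because wearing a cap does not change how numbers are compared, and counterbalanced hands remove any systematic motor asymmetry. The FCz reference affects only the electrical recording. Susceptibility artefacts from individual electrodes are mostly confined to scalp and skull, and should barely reach the sulcus.

The cable bundle is different, because it gathers dozens of conductors over the same region in every participant. These can disturb the radiofrequency field and darken the underlying left parietal cortex. Moderate darkening alone need not abolish activation, since percentage signal change is largely preserved and physiological noise falls along with the signal. With 8 mm smoothing, a strong effect should usually survive that penalty.

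However, the darkened voxels must first be admitted to the model. By default, SPM8 excludes voxels whose intensity falls below 80% of the global mean, and a voxel must pass in every volume. The group test then keeps only voxels present in all participants. Sufficient dimming in just one of twenty-four people can therefore remove part of the left intraparietal sulcus from the entire analysis. On the thresholded map, this untested tissue would look exactly like inactive tissue and could be mistaken for right lateralisation, leaving the later single-trial analysis without its left region.

The expected result under the stated pipeline is a clear right intraparietal cluster, with the left cluster truncated or absent despite bilateral neural activity. Confidence is high for the right side and moderate for the left-sided loss, whose extent depends on how deeply the dimming reaches. The individual and group masks should be inspected before regions are defined. If they show a left parietal gap, the models should be re-estimated with a lowered intensity threshold and an explicit brain mask, which should largely restore the bilateral pattern.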